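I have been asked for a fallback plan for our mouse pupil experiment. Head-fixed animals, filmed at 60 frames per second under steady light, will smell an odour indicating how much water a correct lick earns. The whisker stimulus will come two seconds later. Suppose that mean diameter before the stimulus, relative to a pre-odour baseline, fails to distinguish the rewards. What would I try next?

I would be asking a slow follower to report on something that may only just have started. In that position, two signals can stand at almost the same height while rising at quite different speeds.

A trained mouse might delay preparing until the stimulus is imminent, as people appear to. Diameter would then understate preparation, and I might wrongly decide that the odours had no motivating effect. I don't know that this holds in mice.

My next step would be to fit dilation slopes to the same recordings, since in humans these can expose reward effects absent from mean size. I should specify that now. Taking −700 to +300 ms around the stimulus as a first guess, I will fix the start at the pooled trace's final rise, and use uncued stimuli to check that the end precedes the evoked response. If size is hiding preparation, the larger reward should give the steeper line.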